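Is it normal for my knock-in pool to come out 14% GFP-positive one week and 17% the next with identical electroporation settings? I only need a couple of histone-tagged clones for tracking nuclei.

Yes, that is normal variation, and either pool has plenty of positive cells for a couple of clones, so go ahead and sort.

1. Sort single cells from the middle of the GFP-positive peak into two 96-well plates, and freeze the remaining pool.
2. Expand about six clones with even nuclear signal that stays on mitotic chromosomes.
3. Check both junctions by PCR and sequencing, and keep two or three that divide normally. One tagged allele is enough for tracking.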